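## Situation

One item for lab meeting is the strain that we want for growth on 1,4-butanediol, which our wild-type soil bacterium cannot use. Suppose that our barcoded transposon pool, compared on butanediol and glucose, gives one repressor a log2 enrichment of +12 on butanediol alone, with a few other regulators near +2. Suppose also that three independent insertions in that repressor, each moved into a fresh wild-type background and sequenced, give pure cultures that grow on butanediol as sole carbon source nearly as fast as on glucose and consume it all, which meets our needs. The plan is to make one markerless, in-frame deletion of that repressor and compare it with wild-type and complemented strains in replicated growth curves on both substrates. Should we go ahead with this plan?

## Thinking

What matters is whether the insertion strains owe their growth to anything that a clean deletion would lack.

In the pool, a mutant could have lived on metabolites released by its neighbours or carried an unrelated adaptive mutation. Growth in pure culture removes the first explanation, and three independent insertions moved into fresh, sequenced backgrounds make the second very unlikely. Growth on stored carbon or a contaminant in the medium also fails as an explanation, because the cultures consume all the butanediol.

The transposon itself brings more than loss of the repressor. It could silence a downstream gene or drive a neighbouring catabolic operon from its marker promoter, and an in-frame deletion would reproduce neither effect. Three insertions in one gene could share such an effect, so this is not strictly excluded. However, losing a repressor is a much simpler way to switch on a dormant pathway. Your design already distinguishes these possibilities, since the deletion should confer growth and restoring the gene should suppress it. Building the strain is as quick a test as any preliminary experiment would be.

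The regulators near +2 might suggest that several changes are needed. But their enrichment is about fourfold, against roughly four thousandfold for the repressor, and the single mutants already meet your needs. Combining mutations would add work with little growth left to gain. Permanent derepression could impose a cost on glucose, but the planned curves on both substrates will reveal any cost large enough to matter.

I see no unaddressed difference that threatens the result, and I am highly confident that the deletion will behave like the insertions. Expect it to grow well on butanediol, the wild type not to grow, and the complemented strain to return towards wild-type behaviour, with all three growing on glucose.

Yes, go ahead with the single markerless deletion and the replicated growth curves exactly as planned.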